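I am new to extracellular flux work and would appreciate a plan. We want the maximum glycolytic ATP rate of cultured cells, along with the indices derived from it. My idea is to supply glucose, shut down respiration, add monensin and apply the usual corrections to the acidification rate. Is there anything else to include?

Include cell-free blanks and cells given 2 mM glutamine in place of glucose, with identical starvation and drugs. In MCF7 cells, about a sixth of the glucose reading can persist without sugar and be counted as glycolysis. Your cells need their own test.

If these wells end clearly above the blanks, report capacities and indices with and without their signal, treating subtraction as a sensitivity check whose accuracy is unproven. If they end level with the blanks, while cells remain attached and glucose wells respond, use your original calculation.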